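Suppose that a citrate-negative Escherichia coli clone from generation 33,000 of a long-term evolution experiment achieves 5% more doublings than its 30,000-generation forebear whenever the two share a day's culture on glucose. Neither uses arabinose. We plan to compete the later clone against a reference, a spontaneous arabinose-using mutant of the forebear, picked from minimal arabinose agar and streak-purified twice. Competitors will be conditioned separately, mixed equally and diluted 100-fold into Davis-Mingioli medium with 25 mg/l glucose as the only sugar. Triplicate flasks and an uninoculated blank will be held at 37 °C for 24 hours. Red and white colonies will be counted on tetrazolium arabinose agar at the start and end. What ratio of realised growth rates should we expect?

Your reference cell has the most unusual history, so let's follow it. It survives on arabinose agar because a mutation, usually a single base change, has restored arabinose use. It then goes through two streakings and a conditioning culture, which dilute away the induced enzymes and return it to the same glucose-starved state as its rival. After transfer, both lag, grow for several hours, exhaust the glucose and wait. Neither can grow on the medium's citrate. The reference meets arabinose again only on the indicator plate, where the sugar determines the colour of a colony whose founder has already been sampled.

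Could the marker, or a mutation accompanying it, still alter its fitness? Without arabinose the operon is essentially off, and this marker is normally neutral in this medium to within about 1%. Picking single colonies could fix a second mutation, but at ordinary E. coli mutation rates, roughly a hundred generations gives perhaps a few chances in a hundred to one in ten of acquiring one, and most would have little effect. Erasing your difference would take a 5% benefit, and doubling it would take a similar cost. Both are unlikely. Competing the reference against its unmarked parent would confirm neutrality, but there is no reason to adjust the prediction.

The long wait after the glucose runs out could also favour one strain, but your supposed advantage already covers a shared day's culture, including lag and starvation. Realised growth rate is the log of each strain's net increase divided by the same 24 hours, so the ratio of rates equals the ratio of doublings.

You should expect about 1.05, later clone over reference. With 100-fold total regrowth, that means roughly 6.8 doublings against 6.5, and the later clone's red colonies should rise from 50% to about 56% of the count.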